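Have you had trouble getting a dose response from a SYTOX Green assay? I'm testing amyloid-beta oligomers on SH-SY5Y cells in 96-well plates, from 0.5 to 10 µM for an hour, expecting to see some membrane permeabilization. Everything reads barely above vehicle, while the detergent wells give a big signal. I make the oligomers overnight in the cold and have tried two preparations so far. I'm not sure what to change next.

A flat result is plausible here, because an hour of amyloid-beta oligomers often causes little leakage of a dye as large as SYTOX Green. Your detergent wells only show that you can detect wholesale lysis.

I'd change the timing and readout first. Test 5 and 10 µM at 1, 6, 24 and 48 hours in low-serum, phenol red-free medium with matched vehicle. Image with Hoechst and count positive nuclei, since a few percent can disappear in a whole-well reading. Alongside, load cells with Fluo-4 and record as you add oligomers in calcium-containing buffer, using ionomycin as a control. A calcium rise without SYTOX entry suggests small pores, activation of native channels or possibly wounds that reseal quickly. Resealing needs calcium, so in that case try oligomers and SYTOX together for 15 minutes in calcium-free buffer with 2 mM EGTA. Uptake above an EGTA-only control suggests repair was hiding damage, though EGTA may also sensitize cells.

If both readouts are flat, check the peptide. Overnight in the cold is standard for amyloid-beta 1-42, usually HFIP-treated, dissolved at 5 mM in dry DMSO and diluted to 100 µM in phenol red-free F-12. Use low-binding tubes, measure what remains soluble after spinning, and check for oligomers by size exclusion or AFM. Two preparations from one lot can share the same problem.

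A melittin titration, around 0.1 to 10 µM, will show whether the assay resolves partial damage. If that and the peptide both check out, try differentiated SH-SY5Y cells or, better, primary neurons, which tend to be more sensitive.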